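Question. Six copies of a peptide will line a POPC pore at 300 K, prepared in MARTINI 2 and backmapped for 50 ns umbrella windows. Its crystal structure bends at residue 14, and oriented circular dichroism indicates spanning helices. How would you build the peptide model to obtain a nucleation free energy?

Model answer. One modelling choice underlies every window, and convergence cannot test a choice that never varies. Similarly, the network layer best matching a brain region can replicate across listeners yet shift under another comparison metric.

Here that choice is secondary structure. A hinge at residue 14 can trap U-shaped peptides that survive backmapping, overstating the cost by tens of kJ/mol despite a settled profile.

Assign every residue as helical, because the experiment indicates spanning helices, and the atomistic peptide remains free to bend. Equilibrate each window for 500 ns before backmapping, and prepare three replicas. Evidence from different labs is mixed, so count U-shaped and spanning peptides at both resolutions and, if affordable, report a hinged preparation separately.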